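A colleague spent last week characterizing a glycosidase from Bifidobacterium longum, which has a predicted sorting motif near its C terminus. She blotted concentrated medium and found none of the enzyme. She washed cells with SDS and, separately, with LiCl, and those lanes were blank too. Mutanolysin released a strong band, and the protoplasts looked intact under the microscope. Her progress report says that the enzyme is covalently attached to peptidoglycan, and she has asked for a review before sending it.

Blots like these arise whenever a protein holds on to the wall more firmly than the washes can overcome. Mutanolysin destroys the wall itself, freeing linked, tightly bound and trapped proteins alike, so the whole pattern can occur in cells with no sortase. Intact protoplasts only argue against lysis.

For now, her report should say that the enzyme is tightly wall-associated, consistent with sortase anchoring, with strong non-covalent binding not excluded.

To go further, she needs a sorting-motif mutant or a strain lacking every sortase. She should fractionate it beside the wild type, comparing medium, buffer, SDS, LiCl and mutanolysin samples at equal cell equivalents (optical density multiplied by culture volume). A deletion of the glycosidase gene checks the antibody, and a known non-covalently bound protein checks the washes.

If the mutant's enzyme shifts into the medium or washes, even partly, she can report motif-dependent or sortase-dependent anchoring. If nothing shifts, she should test retention on purified walls boiled in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis shows the bond directly.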